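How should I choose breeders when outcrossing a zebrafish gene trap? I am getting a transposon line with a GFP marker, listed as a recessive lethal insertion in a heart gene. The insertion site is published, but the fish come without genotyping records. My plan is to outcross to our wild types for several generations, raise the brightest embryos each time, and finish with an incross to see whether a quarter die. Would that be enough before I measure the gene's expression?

**Best answer:** No, because GFP reports a transgene anywhere in the genome. In one Drosophila stock marked with mini-white, a second insertion separates during backcrossing and gives darker eyes than the intended allele, so choosing the strongest marker can lose the allele. Both fly lines are homozygous lethal, and the wrong one has raised target mRNA. For your fish this is a risk to check, and your incross would not rule it out.

1. Compare embryos at the same stage, and breed each brightness class or pattern separately. Pooling could leave you with a mixture.
2. Extract DNA from individual fin clips.
3. Run a junction PCR, with one primer in the transposon and one in the flanking heart gene. Add a transposon-internal reaction and a genomic control.
4. Include the original line and your wild types.

If your conclusions require a single insertion, try measuring copy number too. Brightness depends on insertion site, so dim fish have no special claim either. Keep the family that gives the junction product, and measure expression in that one.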